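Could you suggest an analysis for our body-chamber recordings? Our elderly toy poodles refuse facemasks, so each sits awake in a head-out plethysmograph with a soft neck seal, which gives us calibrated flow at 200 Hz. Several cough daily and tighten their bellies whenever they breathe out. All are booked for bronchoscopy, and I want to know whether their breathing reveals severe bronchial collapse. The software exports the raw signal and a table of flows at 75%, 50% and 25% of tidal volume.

Your table samples flow by volume. Severely affected dogs can exhale most of their air quickly, then trickle out the remainder for most of expiration. All three samples may precede that trickle, and the flow-volume curve may show no scooping.

Plot raw flow and remaining volume against time, ending expiration at the next sustained inspiration. Look for early emptying. Divide the time after flow drops below 25% of its expiratory peak by total expiratory time. Exclude seal leaks, drift and resting pauses, then check this fraction against blinded bronchoscopy.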